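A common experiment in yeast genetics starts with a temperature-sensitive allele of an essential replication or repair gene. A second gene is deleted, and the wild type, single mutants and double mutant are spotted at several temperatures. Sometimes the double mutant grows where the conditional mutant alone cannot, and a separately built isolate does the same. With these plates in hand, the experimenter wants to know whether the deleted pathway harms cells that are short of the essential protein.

The right procedure follows from how those colonies arose. Many temperature-sensitive proteins are unstable, so warm cells stop growing because the protein runs out. Better growth can therefore mean either that cells tolerate the shortage or that the shortage has ended. Plates look the same in both cases.

Now consider the strain's history. A mutagenic allele generates variants, and its poor growth favors any that restore the protein, potentially even at permissive temperature. Each rebuilt strain passes through that same selection, so two isolates can agree without the deletion being responsible. How often this happens is unknown, which means you must examine your own strains.

1. Begin by finding out whether the shortage still exists. Grow the wild type, the conditional mutant and every scored double-mutant isolate at permissive temperature. Shift them until the conditional mutant's protein is depleted, then immunoblot with a loading control.
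2. Compare each double with the conditional mutant. If the protein is back, that isolate cannot reveal how cells manage without it. Report rescue associated with restored protein and make no pathway claim.
3. A harmful pathway should be removable in more than one way, so delete another gene dedicated to it. Unchanged growth argues against the pathway.
4. Selection pushes toward better growth and can even hide lethality, so dissect fresh tetrads for important combinations and blot any rare survivors. A degron allele provides an independent test.
5. The deletion might itself raise protein levels, so establish the cause before declaring a suppressor. Backcross, add back the deleted gene and sequence the conditional allele.

A pathway role is justified when the protein stays low, other deletions agree, and rescue follows the deletion and is reversed by complementation. A blot cannot detect suppressors that restore only activity or bypass the defect, so the genetic tests remain necessary. For a stable but inactive protein, they carry the whole argument.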